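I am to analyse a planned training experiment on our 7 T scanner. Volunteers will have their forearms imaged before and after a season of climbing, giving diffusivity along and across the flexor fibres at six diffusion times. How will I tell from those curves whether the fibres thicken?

Simply fixing free diffusivity (D0) to axial diffusivity in a random permeable barrier fit could mislead me. Overestimating D0 lowers diameter and raises permeability, underestimating it does the opposite, and either can look realistic. The D0-to-axial ratio of 0.9 comes from healthy legs at 3 T, so I'll estimate mine from fully free regional fits. Then I'll refit both visits with D0 at axial diffusivity, at my ratio and lower. Permeability is too poorly recovered to interpret. I'll claim thickening only if every fit, including the free ones, shows it, and report how its size varies.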